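Dear student,

Calcofluor plates are meant to reveal yeast that have recovered chitin in their walls, because the dye then inhibits growth. On rich medium, though, a dose that catches full recovery can let a partly recovered strain grow as if nothing had changed.

Likewise, a drug used to measure one subunit's share of proteasome activity can mislead. Dosed for the most susceptible type of this protein-degrading machine, it incompletely blocks another type, whose remaining activity is credited to a different subunit.

Each test, tuned on a strong responder, puts a weaker one in the wrong category.

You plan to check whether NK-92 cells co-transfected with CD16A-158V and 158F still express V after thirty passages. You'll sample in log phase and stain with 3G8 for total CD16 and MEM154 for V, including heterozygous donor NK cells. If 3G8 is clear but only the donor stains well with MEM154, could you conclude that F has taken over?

The donor is your strong responder and the line your weak one. Like the leftover proteasome activity, its receptor would be credited to the wrong variant, and you might report a loss that never occurred.

MEM154 can be faint even on NK-92 cells expressing only V, probably because they bear far less CD16A than donor cells, so that result would settle nothing. Instead of adjusting doses, deep-sequence cDNA across residues 48 and 158, with parental and no-reverse-transcriptase controls. Compare an early frozen passage, since the two variants may never have been equal, and judge loss from the proportion of V reads.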